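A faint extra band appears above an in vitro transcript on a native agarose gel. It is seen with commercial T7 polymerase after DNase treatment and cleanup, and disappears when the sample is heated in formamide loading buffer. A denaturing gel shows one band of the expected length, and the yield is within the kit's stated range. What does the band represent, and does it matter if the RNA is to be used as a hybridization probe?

The band is almost certainly your own transcript in another form, either an alternative fold or two copies paired together. It won't matter for a hybridization probe, and you can use the preparation as it is.

Native gels separate RNA by shape as well as length, so these forms often run above the main band. Heating in formamide disrupts their base pairing, which is why the band disappears. Leftover template or a longer transcript would normally persist, and your single denaturing band and normal yield indicate a good reaction.

To use the probe:

1. Heat the amount you need at 80 °C for 3 to 5 minutes, ideally in hybridization buffer containing 50% formamide, to release any paired molecules.
2. Chill it on ice or add it straight to prewarmed hybridization buffer, since slow cooling of concentrated RNA encourages pairing again.
3. Start at about 100 ng/mL for a DIG-labeled Northern probe at 68 °C, or 100 to 1,000 ng/mL for in situ hybridization at 55 to 65 °C.

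Avoid heating it in buffer containing magnesium, which promotes RNA cleavage, and store the remainder in small aliquots at −80 °C. The band may return after freezing and thawing, which is equally harmless. For future batches, heating the sample in formamide loading buffer before a quick agarose gel is a sufficient routine check.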